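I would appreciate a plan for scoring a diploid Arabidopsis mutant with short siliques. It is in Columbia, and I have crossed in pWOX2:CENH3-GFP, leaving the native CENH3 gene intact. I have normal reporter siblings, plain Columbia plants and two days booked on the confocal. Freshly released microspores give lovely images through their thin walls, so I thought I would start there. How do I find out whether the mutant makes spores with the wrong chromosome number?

Do your counting in late uninucleate microspores, which means taking older buds than you planned. Freshly released spores, like meiocytes and tetrads, typically contain one green autofluorescent dot even in plain Columbia. It looks like a centromere and persists until the mid-uninucleate stage. Your reporter becomes visible only at the late uninucleate stage, so a perfectly normal young spore could appear to have one chromosome.

Spend the first morning finding the window. Other labs report mixed results, so verify the timing in your own plants. Dissect successive buds from a normal reporter sibling and from plain Columbia, and image both with identical settings. You want the stage at which the nontransgenic dot has vanished and the reporter nuclei show crisp dots. Keep your present construct, because 35S does not label these spores and LAT52 floods pollen with fluorescence. Keep native CENH3 too, as the C-terminal fusion cannot replace it.

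Next, select mutant and sibling spores that are enlarged and vacuolate, with one decondensed nucleus. Reject cells with doublets, which mark the first pollen mitosis. Older pollen is also unsuitable, because vegetative labeling turns diffuse and the generative and sperm nuclei are compact.

Collect z-stacks spanning each nucleus, aiming for three replicates of at least 100 spores per genotype. Flag unusually large or bright dots as probable merged centromeres.

Then compare the full distributions. Most sibling spores should show five dots, with roughly one in seven falling short. Errors at this stage run downward, so six or seven dots in the mutant are good evidence of gain, while four alone do not prove loss. Spores with ten or just under are probably unreduced.

Finally, if the mutant has an excess of low counts, confirm the losses with meiosis II spreads and look for micronuclei in its tetrads.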